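Can a result pass its quality checks and still depend on how it was calculated? Chemists classify excited molecular rings by their computed magnetic shielding. A borderline ring can change class between methods despite healthy diagnostics, and the reason is unsettled.

Microscopists timing the retina's fluorescence get longer lifetimes from whole cells than from small pixel groups, possibly because more late photons are represented. Both fits look sound. Neither field's internal checks measure the uncertainty of choosing a method.

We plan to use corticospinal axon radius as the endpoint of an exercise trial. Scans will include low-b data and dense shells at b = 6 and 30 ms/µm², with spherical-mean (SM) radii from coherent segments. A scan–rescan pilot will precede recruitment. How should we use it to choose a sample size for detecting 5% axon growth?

That calculation would rest on scatter within one estimator, and adding participants shrinks scatter while leaving shared bias intact. Like the diagnostics above, good rescans could reassure us wrongly, yielding a well-powered trial that calls glial change axon growth.

SM and spherical-variance (SV) radii must agree for one axonal compartment, but can be individually repeatable and systematically different. Although SV cancels somas, glial processes inflate both in simulations, usually SM more. This explanation remains unconfirmed in people. Before fixing enrolment:

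1. Compute both pilot radii at a segment signal-to-noise ratio around 100 or higher.
2. Test paired differences, and compare SM–SV concordance with scan–rescan concordance.
3. Check whether simulated noise or plausible diffusivities explain any gap.
4. If it remains, redefine the endpoints as two effective MR radii, drop the claim of axon growth, and size the trial for the more variable one.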